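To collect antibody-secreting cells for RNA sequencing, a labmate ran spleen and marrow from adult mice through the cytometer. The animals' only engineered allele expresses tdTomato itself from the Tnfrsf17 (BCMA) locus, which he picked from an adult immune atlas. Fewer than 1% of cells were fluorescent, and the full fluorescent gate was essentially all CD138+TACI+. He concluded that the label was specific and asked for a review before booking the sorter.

His conclusion holds. This locus causes trouble when it drives constitutive Cre: fleeting transcription in 4- to 8-cell embryos apparently triggers permanent recombination, leaving every tissue labeled. Even a clean adult reporter cannot expose that history, which is why choosing a Cre driver requires reading expression at successive pre-implantation and early post-implantation stages.

These animals, however, make tdTomato straight from the locus and carry no recombinase. Any protein made in the embryo has long since been diluted or degraded. The signal reflects recent expression, the surface markers confirm identity, and he can sort as planned.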